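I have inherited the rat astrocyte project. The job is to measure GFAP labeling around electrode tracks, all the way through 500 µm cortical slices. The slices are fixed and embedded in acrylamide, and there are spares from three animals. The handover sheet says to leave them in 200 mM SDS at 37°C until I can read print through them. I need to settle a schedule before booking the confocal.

My instinct is to wait for glassy slices. But labeling tends to peak after one to two days and gets shallower by three, probably through epitope damage. Labs disagree, so I should check in rat. I'll clear spares for one, two and three days, stain for 20 hours and image identically. For each plane, I'll take mean intensity inside the segmented astrocytes minus the mean outside. I'll keep the duration whose signal halves deepest while staying bright, since losing epitopes can also flatten a profile.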